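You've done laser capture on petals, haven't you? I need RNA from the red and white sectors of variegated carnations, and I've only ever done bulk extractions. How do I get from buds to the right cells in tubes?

I haven't done bench work myself, but I'd only use laser capture here if the sectors are too fine to cut by hand. For anything wider than about 1 mm, dissect under a stereomicroscope, discard the boundary, freeze 20 to 50 mg of each colour and extract as usual. Epidermal peels will enrich for the pigmented cells.

For fine flecks or pure epidermis, use frozen sections. The catch is that ethanol and water remove anthocyanin, so you need to map the colours first.

- Choose buds with sectors just visible, when pigment genes are active. Take both colours from the same petal at similar heights, using at least three plants.
- Photograph and notch 5 mm pieces spanning a boundary. Freeze in OCT using chilled isopentane, oriented to cut across the stripes, and store at −80 °C.
- Cut 12 to 16 µm sections at about −20 °C onto RNase-free membrane slides that suit the facility's instrument. Photograph the red cells immediately.
- Fix in ice-cold 70% ethanol for 30 to 60 seconds, dip in cold 50% to clear the OCT, then give 30 seconds each in 70% and 95%, and two minutes in 100%. Air dry.
- Capture within about 30 minutes, matching cells to your photographs and leaving a few cells' margin at the boundary. Start with 1,000 to 2,000 cells per colour.
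- Collect into caps, check that the pieces arrived, add lysis buffer promptly and freeze. Extract with PicoPure or RNeasy Micro, including DNase.

Expect nanograms at best, so use a Bioanalyzer Pico chip rather than a NanoDrop. Aim for a RIN around 7 or better, and use a low-input kit for sequencing.

Pilot one block first, extracting a whole processed section to check the RNA before paying for laser time. If freezing wrecks the anatomy, fix in cold 3:1 ethanol:acetic acid and embed in paraffin, trimming each piece to a single colour beforehand because the pigment will disappear.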